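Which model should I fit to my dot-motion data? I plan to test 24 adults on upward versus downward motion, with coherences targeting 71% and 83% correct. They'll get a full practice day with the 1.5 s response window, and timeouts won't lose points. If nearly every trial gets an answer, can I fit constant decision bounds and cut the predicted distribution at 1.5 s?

Fit a rising-urgency model alongside your constant-bound one, and judge both on timeouts and late accuracy as well as BIC. In this design, estimated accuracy can drop to roughly chance at the deadline for both coherences while timeouts stay rare. Plain truncation then predicts too many correct late answers. The pattern isn't consistent between labs, so first count your timeouts and plot accuracy over response time with confidence intervals.

Allow drift variability in both models. In the urgency version, add the same rising signal to both accumulators, estimating its offset, shape and scale freely. That costs parameters, and fit can't distinguish it from collapsing bounds. Urgency fits better when misses are heavily penalized, but that advantage isn't established for unpenalized designs like yours. People might instead hold their criterion and guess near the end.

If you see fewer timeouts or a steeper decline than constant bounds predict, compare urgency with timed guessing and add deadline-free blocks. If late trials are too scarce, keep only conclusions both models share. If constant bounds match timeouts and late accuracy with comparable BIC, keep them.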